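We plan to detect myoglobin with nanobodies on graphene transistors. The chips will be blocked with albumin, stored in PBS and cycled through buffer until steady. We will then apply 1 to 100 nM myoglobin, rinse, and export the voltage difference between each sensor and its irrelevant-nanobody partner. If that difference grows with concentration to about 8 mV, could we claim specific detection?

You would be keeping only a comparison, with both sides exposed to every dose. If the reference responds to dosing, it can draw a convincing curve by itself. In bacteria, an inducer acting with the regulator LuxR can repress the reference promoter, distorting the dose response attributed to the test promoter.

Your partner transistor is open to a similar suspicion. On gold, albumin-blocked nanobody controls can rise in potential after contact with proteins that rinse away, however quiet their blanks. The cause is unknown, so I can't say whether graphene will follow, or in which direction. Some or all of your 8 mV might belong to the control.

Before claiming detection, plot each channel from its own baseline. The dose dependence should lie in the sensor, and unrelated proteins should not reproduce it. If the control moves, try the conditioning that suppresses this on gold: soak all devices overnight at 4 °C in 10 nM lysozyme in 1× PBS. Then repeat the series, requiring controls within blank scatter and a surviving myoglobin response.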